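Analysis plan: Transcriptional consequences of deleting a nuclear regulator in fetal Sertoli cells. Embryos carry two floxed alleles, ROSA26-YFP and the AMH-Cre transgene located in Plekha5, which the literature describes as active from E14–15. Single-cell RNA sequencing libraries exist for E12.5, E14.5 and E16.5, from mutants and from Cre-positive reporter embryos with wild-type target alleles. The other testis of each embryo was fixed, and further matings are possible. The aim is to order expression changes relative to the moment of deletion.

Data provenance. Each library captures cells somewhere along a sequence of excision, RNA decay, protein loss and downstream response. Published deletion dates depend on which stages were examined and how sensitively, so they give only an upper bound on the start of that sequence. With this driver, essentially all Sertoli cells can be reporter-positive by E12.5, with protein loss about a day later. Treating E12.5 as undeleted and E14.5 as time zero could therefore make secondary changes look immediate.

Procedure. The time axis will be established before any expression testing.

1. We will first stain the fixed E12.5 testes for YFP and the target. Sparse YFP reads in the libraries will not count as evidence against recombination.
2. If labeling is present, we will add E11.5 embryos, sexed by PCR. We will also collect E13.5 for staining and sequencing, and use E14.5 to confirm protein loss.
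3. Sertoli cells will be identified by GATA4 or WT1 together with cord position once cords exist, because AMH and SOX9 may fade in mutants. PAX8-positive rete cells will be excluded.
4. For each embryo, we will calculate the YFP-positive fraction of Sertoli cells and the protein-negative fraction of YFP-positive cells. Neighboring cells expressing the target will serve as staining controls.
5. Target excision will be confirmed by PCR on sorted fetal YFP-positive cells.
6. Recombination and protein loss will each be reported as an interval. If the earliest stage is fully labeled, we will state only that recombination occurred by then.
7. Mutants will be compared with controls of the same stage, and changes ordered against the protein-loss interval. E16.5 will be interpreted cautiously because recombined cells may have died.

Limitations. Support for early activity is narrow, and other laboratories report mixed results. Anyone following this plan should verify the timing locally, including whether E11.5 is negative and how long the protein lasts.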